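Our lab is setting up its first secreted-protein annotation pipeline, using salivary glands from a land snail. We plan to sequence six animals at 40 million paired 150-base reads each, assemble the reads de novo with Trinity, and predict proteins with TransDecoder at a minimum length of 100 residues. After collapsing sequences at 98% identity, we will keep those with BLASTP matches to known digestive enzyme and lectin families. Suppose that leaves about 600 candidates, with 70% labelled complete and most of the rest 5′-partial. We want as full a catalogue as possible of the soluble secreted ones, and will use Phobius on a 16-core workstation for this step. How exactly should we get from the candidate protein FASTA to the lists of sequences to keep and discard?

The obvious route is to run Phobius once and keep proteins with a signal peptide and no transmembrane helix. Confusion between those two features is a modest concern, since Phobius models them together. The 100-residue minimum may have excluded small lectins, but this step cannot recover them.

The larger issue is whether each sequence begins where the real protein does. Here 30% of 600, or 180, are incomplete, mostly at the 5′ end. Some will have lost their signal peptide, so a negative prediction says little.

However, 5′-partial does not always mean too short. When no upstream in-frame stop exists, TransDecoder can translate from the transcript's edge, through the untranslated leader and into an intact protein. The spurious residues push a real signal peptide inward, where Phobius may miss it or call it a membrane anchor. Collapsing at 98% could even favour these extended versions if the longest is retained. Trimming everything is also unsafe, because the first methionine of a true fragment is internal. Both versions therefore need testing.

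Are the other 70% safe from this? Having a start codon does not establish that it is the right one. An earlier methionine in the same frame would add spurious residues while still earning the label complete. The symptom would be identical in both classes: an early helix where a signal peptide ought to be.

The procedure is therefore to remove terminal asterisks and run phobius.pl -short on all 600, discarding nothing yet. Wherever a sequence lacks a signal peptide but has an N-terminal helix, find the nearest methionine before that helix, delete everything preceding it and submit the shortened copy. Adopt the new start only if a signal peptide appears.

Keep candidates with a signal peptide and no remaining transmembrane segment from either round. Discard those with a helix in the mature region, and negatives whose N-termini agree with their homologues. List the rest as unresolved, along with positives whose missing C-terminus could contain an anchor.

Because shortening can make a true membrane anchor look cleavable, compare each revised start with the BLASTP alignments and reject trims that remove conserved sequence. This will very likely give a fuller catalogue, though only the second run will show by how much.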